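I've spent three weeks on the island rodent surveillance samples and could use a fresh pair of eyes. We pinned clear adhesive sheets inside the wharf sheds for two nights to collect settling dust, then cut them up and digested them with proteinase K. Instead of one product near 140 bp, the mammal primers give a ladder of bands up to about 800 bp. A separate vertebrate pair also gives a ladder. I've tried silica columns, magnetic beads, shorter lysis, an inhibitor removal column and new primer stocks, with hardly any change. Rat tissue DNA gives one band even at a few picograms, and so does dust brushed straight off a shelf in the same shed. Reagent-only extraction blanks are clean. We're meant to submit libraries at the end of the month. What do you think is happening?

I think the adhesive sheets are the source. Adhesive film used to collect airborne DNA can give multiple off-target bands that persist across primer pairs, extraction kits, lysis times and inhibitor removal, so I'd stop trying cleanups. Your controls fit: shelf dust works, trace rat DNA works, and your blanks never included a sheet.

Given the deadline, resample now without adhesive or grease. Hang dry sterile cotton gauze for two nights and extract it whole with DNeasy Blood & Tissue, since recovery from gauze depends heavily on the kit. As your shelf dust amplifies cleanly, you can also use bare Petri dishes or cleaned shelf patches, left for two nights and then swabbed. Cleaning first matters because old dust can hold DNA from rodents long gone. Include an unexposed collector blank, and check a few PCRs on a gel before making libraries.

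Why adhesive sheets do this is uncertain. Carryover disturbing the PCR is my first guess, followed by DNA in the sheet itself, then off-target DNA from trapped insects. One small run while the new collectors are out should separate these:

1. Extract and amplify an unused sheet. A ladder implicates the material itself.
2. Add rat DNA to some of that extract. If its single band becomes a ladder while the sheet alone gives nothing, carryover is disturbing amplification.
3. Lightly swab an exposed sheet, avoiding insects, and extract only the swab. One band gives you a way to rescue any remaining sheets, but don't count on it, as swabs of adhesive can give ladders too.

If the first two behave normally, suspect the catch and sequence a couple of bands. Primer repeats indicate artefacts, while insect or microbial sequence indicates mispriming.

For irreplaceable extracts, try a 1:10 dilution and gel purify the product near 140 bp, but don't treat a negative from those as evidence that rodents are absent.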